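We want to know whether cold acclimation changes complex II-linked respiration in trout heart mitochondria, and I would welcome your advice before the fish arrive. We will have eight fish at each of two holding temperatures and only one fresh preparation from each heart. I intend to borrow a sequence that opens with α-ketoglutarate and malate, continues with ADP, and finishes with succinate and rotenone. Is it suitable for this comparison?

Open with glutamate and malate instead. The warning comes from mouse brain mitochondria, where an α-ketoglutarate/malate opening leaves the succinate plateau at about three fifths or less of its glutamate/malate value, even after rotenone, and can make unequal groups look alike.

For trout heart, treat that as a risk to anticipate. If you have spare material, split a preparation from each temperature between the two openings to find out whether it carries over.

The swap is cheap enough to make now, so use glutamate/malate, ADP, succinate and rotenone for all sixteen fish, keeping α-ketoglutarate out of those chambers.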